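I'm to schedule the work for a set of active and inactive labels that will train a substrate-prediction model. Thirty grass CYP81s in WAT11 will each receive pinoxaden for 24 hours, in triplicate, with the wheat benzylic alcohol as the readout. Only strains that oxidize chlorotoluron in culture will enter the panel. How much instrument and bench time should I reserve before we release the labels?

Failed expression needn't worry me, since every strain must pass on chlorotoluron.

Before counting injections, though, I notice that each "inactive" would mean that one short-lived compound was absent from one kind of assay. An intermediate can be missing because it was never made or because it was all used up. Replication can't separate those cases, as every replicate shares the bias.

My intermediate is a primary alcohol with a day in which to become an acid, probably through the P450 itself or yeast dehydrogenases. Reductases can undo aldehyde formation, but the last step is effectively permanent. I could hand over ninety consistent blanks and teach the model that good enzymes don't work.

Since CYP81 cultures are expected to give pinoxaden acid at 24 hours, I'll begin with a method-development session for m/z 347.160 in the medium, including fragmentation to confirm what may be a faint peak. I'll retain 333.181 and 331.165 for the alcohol and aldehyde. The main run then needs ninety injections, plus empty-vector triplicates for each batch and the usual blanks.

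I also need a second block for microsomes. Passing on chlorotoluron doesn't guarantee that cells will reveal activity toward another herbicide, so every culture negative gets retested, at a matched dose. I'll hold bench time for up to thirty preparations, and release an "inactive" label only after both assays show no product.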